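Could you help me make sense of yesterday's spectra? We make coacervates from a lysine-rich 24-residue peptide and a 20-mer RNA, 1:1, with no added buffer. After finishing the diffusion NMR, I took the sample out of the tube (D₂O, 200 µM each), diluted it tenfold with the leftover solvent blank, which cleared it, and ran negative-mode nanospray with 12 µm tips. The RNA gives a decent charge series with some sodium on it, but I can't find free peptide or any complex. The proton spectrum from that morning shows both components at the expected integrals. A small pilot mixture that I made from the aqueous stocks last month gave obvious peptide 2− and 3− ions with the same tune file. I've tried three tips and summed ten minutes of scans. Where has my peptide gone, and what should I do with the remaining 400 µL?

My best bet is that your peptide is there, but D₂O is suppressing its signal. Your solvent blank was presumably D₂O, whereas the pilot was in H₂O. In negative mode, especially unbuffered and with wide tips, D₂O can erase a basic peptide's signal while sparing RNA, apparently by spreading it over many sodium adducts. To check, dilute two aliquots fortyfold, one in H₂O and one in D₂O, and see whether H₂O brings it back.

Resuspend the remaining 400 µL thoroughly, dilute 5 µL fortyfold into 100 mM ammonium acetate in H₂O, and leave it for an hour at room temperature. That gives 5 µM of each, with only about 1 Da extra on the peptide. Try positive mode too, which suits a lysine-rich peptide much better.

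If you must stay in D₂O, roughly 1 µm tips, ammonium acetate or in-source activation may recover some signal, though activation can break complexes. Look for peptide roughly 40 to 50 Da heavier. The RNA should be heavy too, so some of its apparent sodium may be deuterium.

If the peptide is still missing in H₂O, it may have stayed behind in coacervate on the NMR tube wall. Rinse the tube with a little 500 mM ammonium acetate, dilute fivefold and spray that, with a fresh mixture from your aqueous stocks as a control.

The complex may simply be scarce after dilution, so its absence doesn't rule out binding in the droplets. Keep the rest cold in a low-binding tube, and avoid spin filters, which could lose the peptide.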